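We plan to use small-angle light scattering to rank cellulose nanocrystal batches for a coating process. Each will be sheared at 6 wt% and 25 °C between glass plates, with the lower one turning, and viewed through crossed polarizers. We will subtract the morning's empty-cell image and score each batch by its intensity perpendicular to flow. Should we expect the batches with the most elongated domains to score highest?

Your beam passes through hardware as well as suspension, and part of that hardware moves after the background is taken. A detector collects light from everything along the path. When the path changes, the instrument's contribution can change too, and whatever the background failed to capture gets credited to the sample.

Here the lower plate keeps bringing different glass into the beam. Domains stretched along flow do scatter perpendicular to it, but the fixture or optics can throw narrow streaks in that very direction, even between crossed polarizers. Dust is a possible but unconfirmed reason. Such streaks come and go as the plate turns, so a poor batch could top your ranking because of where the glass happened to be. How many instruments do this is unknown.

Before ranking anything, record sample-free images at several rotations of the lower plate, and preferably the upper one, using your measurement's beam position, polarizers, exposure and gain. If streaks appear, clean the plates and optics, and repeat the blanks around a full turn. Mask any that remain, choosing sector widths from the blanks and keeping them the same for every batch. Treat those pixels as missing when you calculate intensity against azimuth, and if they cover your scoring direction, report that score as unresolved.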